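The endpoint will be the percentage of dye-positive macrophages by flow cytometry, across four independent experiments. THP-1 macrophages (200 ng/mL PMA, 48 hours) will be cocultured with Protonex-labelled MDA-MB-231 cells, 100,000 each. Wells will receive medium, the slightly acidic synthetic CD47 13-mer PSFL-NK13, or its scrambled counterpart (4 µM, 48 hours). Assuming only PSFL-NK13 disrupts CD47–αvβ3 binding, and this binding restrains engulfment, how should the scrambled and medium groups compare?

I first need to pin down what makes a macrophage positive. Protonex brightens in acid, so the signal mainly reports labelled tumour material that has reached an acidic compartment. It does not report CD47 binding directly, and uptake of dead cells or debris can count alongside engulfment of live cells.

Could a slightly acidic peptide brighten the dye by itself? At 4 µM, with a few acidic groups and counterions, I estimate at most a few tens of micromolar acid equivalents against roughly 25 mM bicarbonate. That would move the pH by around a hundredth of a unit or less, whereas phagosomal acidification spans about two units. The scramble has the same composition as the active peptide, and neither should alter fluorescence this way.

I also wonder about background over 48 hours. PMA-treated THP-1 cells engulf material without any added stimulus, and some tumour cells will die and be cleared. Even if the peptide did nothing, I would therefore see positive macrophages in all three groups. Tumour cells stuck to the outside should contribute less, because their dye stays comparatively dim. These sources are shared by the medium and scrambled wells. To separate those groups, the scramble would have to kill targets or activate macrophages appreciably, which I doubt for a short, mildly acidic peptide at 4 µM, since it lacks the positive charge typical of membrane-disrupting peptides. Background would hide the active peptide's effect only if nearly every capable macrophage were already positive, and nothing here points to that at one target per macrophage.

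I expect the scrambled and medium groups to show about the same nonzero percentage of dye-positive macrophages, differing only by experimental scatter, because the CD47–αvβ3 restraint remains intact in both. On the stated assumptions, both should lie below the PSFL-NK13 group.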